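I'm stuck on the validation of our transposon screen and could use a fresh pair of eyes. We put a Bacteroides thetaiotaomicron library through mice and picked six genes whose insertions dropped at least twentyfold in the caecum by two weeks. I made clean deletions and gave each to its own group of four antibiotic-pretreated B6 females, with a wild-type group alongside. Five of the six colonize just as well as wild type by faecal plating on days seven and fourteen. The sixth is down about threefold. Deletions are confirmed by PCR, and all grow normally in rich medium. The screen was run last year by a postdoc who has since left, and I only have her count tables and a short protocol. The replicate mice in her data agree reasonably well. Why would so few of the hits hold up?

Most likely it's because the screen measured competition, and your validation didn't. In the library, each mutant had to compete with a vast excess of fit cells. Alone in an antibiotic-cleared gut, even a slow grower can fill the niche, so your hits may well be real.

I'd work through these in order:

1. Restore the competition. Gavage about 10^8 CFU of a 1:1 mix of mutant and wild type into five or six mice per gene, distinguishing strains by chromosomal barcodes or resistance markers. Measure ratios in the inoculum, in faeces on days one, seven and fourteen, and in the caecum at the end. Include a tagged wild-type versus wild-type control, and house mice separately if possible, as they exchange bacteria.
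2. Match her conditions. Diet and resident microbiota strongly affect which genes Bacteroides needs, so check the chow, the antibiotics and whether her mice were germ-free. Animal facility records may fill the gaps.
3. Recheck the count tables. Trust genes with several independent, well-represented insertions falling together, since rare ones can disappear by chance.
4. Consider polarity. An insertion can silence downstream genes that a clean deletion spares, so see whether operon neighbours dropped too.

Start with your threefold mutant and the two best-supported others. Complement any that lose. If they hold their own under her conditions, compete an insertion mutant or a downstream deletion next.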